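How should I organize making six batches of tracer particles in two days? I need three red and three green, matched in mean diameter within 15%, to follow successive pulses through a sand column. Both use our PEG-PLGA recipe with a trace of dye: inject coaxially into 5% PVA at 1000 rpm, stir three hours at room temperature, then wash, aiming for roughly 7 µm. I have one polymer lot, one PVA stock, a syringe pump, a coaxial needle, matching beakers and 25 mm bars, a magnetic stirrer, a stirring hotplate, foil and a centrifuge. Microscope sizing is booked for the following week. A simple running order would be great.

Six three-hour stirs in two days invite running red on one stirrer and green on the other. Suppose the colors then traveled differently through the sand. That could reflect pulse history, but a size difference introduced by the equipment would look the same. Droplet size depends on shear, and two instruments set to 1000 rpm can differ in actual speed and magnetic coupling. Because sizing comes the following week, a mismatch would emerge only after all six batches were made.

Suppose instead that the colors matched on average after being distributed across both instruments. That could still conceal two size classes within each color, with individual batches more than 15% apart. The shared polymer lot, PVA stock, needle and matching glassware remove most other systematic differences, and trace dye is unlikely to alter the emulsion much. The instrument is the main avoidable risk, followed by the day of preparation.

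Using one stirrer throughout would solve this, but requires nine hours of stirring daily before counting injections and the final wash. Size is largely established during injection and early stirring, while the droplets are still fluid, so the hotplate can take over the later hardening. If every batch moves at the same age, any remaining effect of the hotplate is shared by all six.

Inject every batch on the magnetic stirrer, with the same pump rate, volumes and needle position. After 90 minutes, move it to the hotplate for the remaining 90 minutes at 1000 rpm with the heat off, keeping it loosely covered with foil so that solvent can escape. Start batches at 9:00, 10:45 and 12:30, which leaves fifteen minutes to set up each new beaker, and flush the needle between them. Transfers then fall at 10:30, 12:15 and 14:00, and washes begin at 12:00, 13:45 and 15:30.

Run red, green, red on the first day and green, red, green on the second, keeping the six batches separate for sizing.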